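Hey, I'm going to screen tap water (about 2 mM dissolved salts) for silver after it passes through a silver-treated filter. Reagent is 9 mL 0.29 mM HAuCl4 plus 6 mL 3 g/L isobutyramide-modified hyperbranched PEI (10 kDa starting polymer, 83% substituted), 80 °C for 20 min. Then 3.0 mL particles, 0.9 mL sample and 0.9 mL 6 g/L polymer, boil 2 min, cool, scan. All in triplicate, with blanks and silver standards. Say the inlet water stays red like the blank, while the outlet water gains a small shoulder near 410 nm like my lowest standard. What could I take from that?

The assay relies on the polymer's remaining amines reducing silver ions on heating, depositing silver on the gold and adding absorption near 400 to 420 nm. The final 4.8 mL contains about 0.11 mM gold and 1.9 g/L polymer, with the sample diluted 5.3-fold. Residual amines are roughly millimolar, so trace silver will not exhaust the reductant.

Salt-induced aggregation is the obvious alternative explanation. However, the sample contributes only about 0.4 mM salt, comparable to the 0.4 mM chloride already supplied by the HAuCl4. Even unprotected citrate gold generally needs tens of millimolar monovalent salt to aggregate, and these particles have a protective polymer coat with a roughly 90-fold mass excess of polymer. Aggregation would also add absorption beyond 600 nm rather than a 410 nm shoulder. The inlet water, with essentially the same salts, stays red, so this explanation fails.

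The polymer can also cloud on heating, and residual scattering would raise absorbance at short wavelengths. That transition reverses on cooling, however, and gives a smooth slope rather than a shoulder. The blank and inlet undergo the same cycle, making it an unlikely source of an outlet-only feature.

The reasonable reading is that the filter releases silver, at roughly the concentration of the lowest standard, while the inlet is below detection. No dilution correction is needed if the standards also entered as 0.9 mL samples. A small shoulder at the bottom of the calibration is semi-quantitative, and it does not establish whether the silver left the filter as ions or particles. Spiking the inlet water with that standard would check recovery in tap water, and ICP-MS on an acidified outlet sample would give a firm total for comparison with the commonly used 0.1 mg/L drinking-water guidance value.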